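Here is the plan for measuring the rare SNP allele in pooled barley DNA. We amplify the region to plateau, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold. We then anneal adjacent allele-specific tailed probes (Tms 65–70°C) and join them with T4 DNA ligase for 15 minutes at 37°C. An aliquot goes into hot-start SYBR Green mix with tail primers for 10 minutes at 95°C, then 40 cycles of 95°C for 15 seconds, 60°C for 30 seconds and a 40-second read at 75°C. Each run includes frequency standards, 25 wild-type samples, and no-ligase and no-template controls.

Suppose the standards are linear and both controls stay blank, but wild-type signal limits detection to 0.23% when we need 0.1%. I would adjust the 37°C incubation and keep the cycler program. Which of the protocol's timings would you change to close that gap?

Your blank no-ligase control is the most useful clue. Unligated probes travel into the SYBR reaction, where their high Tms would let them anneal at 60°C and act as primers on carried-over amplicon. That could build a product with both tails without any ligation, and would be a reason to shorten the annealing step or the 75°C read, during which the polymerase also works. But it would happen without ligase too, so your control argues strongly against it. The blank controls likewise dismiss primer dimers.

The background therefore most likely comes from T4 ligase sealing the mutant probe on wild-type template. At 37°C the probes are far below their Tms, so a single mismatch will hardly dislodge them, and discrimination rests on the rate of sealing. Matched nicks should be joined quickly, while mismatched ones keep accumulating for the rest of the 15 minutes. Shortening that period should cost little true signal and remove proportionally more background. Once joined, right and wrong products have the same sequence, so no cycler timing can separate them.

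The ligation does not necessarily end when the tube leaves 37°C, though. T4 ligase works at room temperature, and the SYBR mix supplies magnesium while your aliquot brings ATP. The hot start restrains only the polymerase. The 95°C step will kill the ligase, but time spent setting up the plate could undo much of a shorter incubation.

The other possible source is polymerase error in the first amplification, which creates real mutant templates. Your controls do not exclude it, and it would show as a floor that shorter ligation cannot lower. Surviving exonuclease or phosphatase is less plausible after heating and dilution, and would mainly reduce signal.

I would do as you propose and change only the ligation time, comparing 1, 2 and 5 minutes with the present 15. End each reaction promptly with heat so those times are real. Take the longest incubation at which your wild-type samples and standards put the limit comfortably below 0.1%. You need a little over a twofold improvement, so about 5 minutes may suffice. I am confident that this is the right timing to change, and moderately confident that it will close the whole gap.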